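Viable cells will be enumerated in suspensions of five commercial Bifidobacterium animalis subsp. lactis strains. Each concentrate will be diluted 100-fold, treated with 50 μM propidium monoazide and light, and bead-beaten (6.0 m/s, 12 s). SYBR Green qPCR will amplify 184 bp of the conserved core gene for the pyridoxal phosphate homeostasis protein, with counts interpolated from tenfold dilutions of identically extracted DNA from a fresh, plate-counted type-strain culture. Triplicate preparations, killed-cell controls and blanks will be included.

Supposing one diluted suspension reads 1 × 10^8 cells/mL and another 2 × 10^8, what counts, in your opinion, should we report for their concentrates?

If these counts proved wrong despite clean controls, I would first suspect the transfer of one strain's calibration to five others, since blanks and killed cells cannot reveal differences in lysis, target copy number or amplification. To invent a twofold gap, one strain would have to yield twice the signal per cell, about a full cycle. But B. animalis subsp. lactis is exceptionally uniform genetically, and this is a conserved, single-copy core gene, so primer mismatches or different gene dosage are unlikely. Twelve seconds of beating may leave some cells unbroken, but such close relatives should break similarly, and the identically extracted standard cancels the shared loss.

I would also consider the difference between a fresh culture and a concentrate. Chromosome replication, clumping and intact but nonculturable cells can shift the relationship between DNA and colonies. That defines the unit as membrane-intact cells expressed in plate-count equivalents, but nothing here suggests a large bias or justifies a correction factor.

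I would therefore multiply by the 100-fold dilution and report 1 × 10^10 and 2 × 10^10 viable cells/mL for the respective concentrates, stating that they were measured by PMA-qPCR against the plate-counted type strain.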